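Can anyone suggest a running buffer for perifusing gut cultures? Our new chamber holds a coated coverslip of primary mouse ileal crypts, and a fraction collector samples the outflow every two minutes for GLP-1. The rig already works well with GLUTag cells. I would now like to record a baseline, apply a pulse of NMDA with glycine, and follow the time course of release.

Most people would reach for magnesium-free saline to unblock the receptors. Your GLUTag cells tolerate it, but established crypts can detach quickly despite normal calcium, and cells swept into the fractions could pass for secreted hormone. Rinse and perifuse with 1.2 mM Mg²⁺, accepting that it may hide a response. Reduce it for the pulse only after spare coverslips retain their crypts at your actual flow rate and duration. The warning is based on sparse evidence, so image identical fields before and after each run, and spin the fractions before assaying them.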